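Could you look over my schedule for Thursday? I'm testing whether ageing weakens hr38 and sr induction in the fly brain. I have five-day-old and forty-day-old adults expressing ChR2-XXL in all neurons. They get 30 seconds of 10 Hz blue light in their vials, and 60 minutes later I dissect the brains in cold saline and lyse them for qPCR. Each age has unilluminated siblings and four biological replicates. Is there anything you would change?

Keep your 60-minute harvest. An hour is too short when dissected brains are stimulated with high KCl, which induces these genes slowly and calls for about 90 minutes. You are driving neurons with light in living flies, and the saline is only for dissection, so that delay does not apply. In the young flies, expect hr38 to be up by tens of fold and sr by roughly tenfold, leaving plenty of room to detect a decline. Stagger the vials to keep the interval equal, and compare each age with its unilluminated siblings.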